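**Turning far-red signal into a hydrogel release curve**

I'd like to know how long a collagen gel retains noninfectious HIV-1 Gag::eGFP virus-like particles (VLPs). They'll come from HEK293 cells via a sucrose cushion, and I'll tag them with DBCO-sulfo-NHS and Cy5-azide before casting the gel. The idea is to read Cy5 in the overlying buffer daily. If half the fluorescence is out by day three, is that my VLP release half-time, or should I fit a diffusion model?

**Best answer**

Either calculation would mostly describe extracellular vesicles. They make up a minority of a stock like yours, but this chemistry puts most of the Cy5 on them. Only around 5% of the VLPs become detectably labelled, so a Cy5 half-time can't be assigned to the VLP population.

Characterise the batch this way:

1. Get its vesicle concentration by nanoparticle tracking, as total particles minus GFP-positive ones.
2. Purify vesicles from a noncoding-plasmid transfection and adjust them to that concentration.
3. React both stocks in triplicate, including no-DBCO blanks. Clean up through 30% sucrose, recount, and measure blank-corrected Cy5 against standards.
4. Compare dye per mock vesicle with your batch's total dye divided by its vesicle count. They should be close, meaning vesicles suffice to explain the fluorescence.
5. Score Cy5 on individual green particles by super-resolution imaging. Peaks more than 200 nm apart belong to different particles.

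Quote Cy5 loading as a mean across all particles. For the release curve, count GFP-positive particles in each day's buffer and fit your half-time to those counts.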